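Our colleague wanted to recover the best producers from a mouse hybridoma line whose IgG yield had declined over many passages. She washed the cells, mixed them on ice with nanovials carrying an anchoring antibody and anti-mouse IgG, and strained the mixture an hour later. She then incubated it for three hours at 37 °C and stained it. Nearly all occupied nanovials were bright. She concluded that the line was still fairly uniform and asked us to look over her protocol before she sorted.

Her protocol could make a mixed population look uniform in two ways. Most importantly, producers shared liquid with all the nanovials during loading. IgG released even in the cold can be captured beside cells that have stopped producing, and straining will not dislodge it. In addition, three hours may saturate the nanovials, hiding differences among the true producers.

She should repeat the run, adding unconjugated anti-mouse IgG to the chilled cells at about 25 µg/mL before combining them with nanovials. It should stay present throughout loading to mop up free antibody. She should then rinse twice with 1 mL of cold buffer on a 20 µm strainer, since remaining blocker would compete with capture. About 30 minutes in warm, blocker-free medium should come next, followed by staining on ice.

These settings are not established for her line, and slower secretors may need longer, so a time course is worthwhile. She should also load with and without blocker, checking that empty nanovials move toward the level of unused ones while the best producers remain bright.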